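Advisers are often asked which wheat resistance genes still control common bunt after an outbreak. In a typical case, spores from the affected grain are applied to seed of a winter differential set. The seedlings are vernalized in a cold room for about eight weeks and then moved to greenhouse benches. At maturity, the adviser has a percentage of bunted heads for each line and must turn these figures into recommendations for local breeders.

Reserve the customary 10% cutoff for field results. Prolonged, constant cold followed by indoor growth can make effective genes appear defeated, even when controls look normal. Sow the inoculated set outdoors in autumn, with replication and checks, for two seasons. Calculate 100 × bunted heads / total heads, and report a gene as overcome only when it repeatedly exceeds 10% there. Record indoor-only failures as unconfirmed, and retain those genes in combination with others. Because the evidence is narrow, compare both settings using one spore batch before allowing any greenhouse rejection.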